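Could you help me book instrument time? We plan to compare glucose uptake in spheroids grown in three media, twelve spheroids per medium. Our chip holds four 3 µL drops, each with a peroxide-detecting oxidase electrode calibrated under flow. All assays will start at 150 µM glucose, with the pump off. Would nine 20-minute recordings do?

Run length depends on how quickly the signal follows concentration, and yours comes from an intermediate that nothing flushes out. A slowly cleared intermediate gives a sensor a long memory. Here, leftover hydrogen peroxide could prop up the current as glucose drops, understating uptake and blurring differences between media.

Book a pilot before the rest, because peroxide accumulation spoils direct calibration in only some setups. Include tissue-free drops, and an enzyme-free electrode in each drop. If its current stays comparatively small and the blanks read correctly after evaporation correction, your schedule is reasonable.

If peroxide contributes substantially, allow hours per recording. You'll need to model both species and obtain glucose depletion from the rate constants of the evaporation-corrected current, and 20 minutes is unlikely to separate the two exponentials. Reserve time for a peroxide-only clearance measurement too, so that you can tell which is which.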